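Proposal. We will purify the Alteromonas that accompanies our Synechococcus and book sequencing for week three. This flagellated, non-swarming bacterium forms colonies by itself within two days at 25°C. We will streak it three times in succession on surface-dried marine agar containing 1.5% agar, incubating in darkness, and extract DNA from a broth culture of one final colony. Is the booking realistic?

Review. Carryover of Synechococcus is the natural concern, but repeated streaking in darkness will leave a light-dependent organism behind.

The timetable also assumes that an isolated colony is pure, although the mixture includes swimmers. That assumption can fail wherever cells have a continuous watery route between colonies. It is probably why cyanobacteria picked from soft agar often remain contaminated, and it motivates growing them in dried spots on a membrane, with the helpers they need underneath.

Your plates offer no such route. Firm agar is too tight a mesh for swimming, and the dried surface lacks free liquid. Your target also grows alone, so separation costs it nothing. These are the standard conditions under which streaking works.

Keep the booking. Allow two days for each streak, pick a well-isolated colony each time, and grow the broth culture and extract DNA in week two.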